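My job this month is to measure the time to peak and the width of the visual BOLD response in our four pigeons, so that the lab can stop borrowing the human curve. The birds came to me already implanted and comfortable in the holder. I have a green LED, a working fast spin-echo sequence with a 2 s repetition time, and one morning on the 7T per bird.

Most people would simply flash the LED at a resting bird and average. But a comfortable pigeon in a dark bore nods off, and with one morning each I cannot afford to throw away sleepy trials.

I will make the flashes worth waiting for. Once ethics agrees, the drinkers come out overnight and go back after the session. Each 2 s flash will include 1 s of access to about 0.2 ml of water, with nothing demanded, and then 28 s of darkness will follow.

My instinct says to ban rewards because of movement and extra activation. Yet a rigid pedestal holds the skull practically still while the free jaw works. For the activation, I will record jaw movements piezoelectrically and keep to the primary visual entopallium, chosen on run one and measured on the rest. I must label the curve as light plus water, since no regressor can split them.

I expect a peak of around 1% near 5 s. The gain from watering is unquantified, so I will check whether responses fade when drinking lapses.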